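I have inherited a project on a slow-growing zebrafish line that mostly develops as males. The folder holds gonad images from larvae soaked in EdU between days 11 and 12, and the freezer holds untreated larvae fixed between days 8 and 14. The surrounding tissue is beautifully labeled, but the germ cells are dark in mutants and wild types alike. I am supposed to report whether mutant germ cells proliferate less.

A nucleus lights up only if EdU reaches it and gets built into new DNA. My dark cells could therefore be resting, or they could be multiplying without incorporating enough analog. The bright neighbors cannot settle that, because larval germ cells can increase in number unlabeled while most of the soma takes the label. Nobody has proved why.

I need a mark the cells make themselves, so I'll stain the stored larvae for phospho-histone H3 alongside Vasa. My instinct says that will be too sparse, but I am picturing only metaphases and anaphases. With tyramide amplification, and with fully stained nuclei counted, something like half of wild-type germ cells may qualify on day 10.

For each stage-matched gonad, I'll divide positive germ cells by total germ cells and multiply by 100. That lets me compare genotypes, though it is no division rate.

Other labs have had mixed outcomes with EdU, so I'll test this in our fish by counting germ cells at two-day intervals. If wild-type numbers rise across the soak period, those dark images reflect a failed assay.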